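A hasty reader takes the narrow bootstrap interval on an evolutionary tree to mean that a lineage's age is settled. But all the replicates descend from one assembly, alignment and sample filter. With only a distant fossil as an anchor, changing those steps can push the age well outside the interval.

A test of whether people favour overall shapes or fine details can also flatter itself. When attention is directed by instructions, scores are consistent within a visit but unstable between visits, probably because the person's condition that day affects every trial. Both checks are blind to whatever their repeats have in common.

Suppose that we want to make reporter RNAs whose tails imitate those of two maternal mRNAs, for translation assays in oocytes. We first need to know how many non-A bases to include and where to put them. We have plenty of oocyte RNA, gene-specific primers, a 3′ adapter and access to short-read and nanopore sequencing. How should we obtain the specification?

A specification drawn from any single protocol would be exposed in the same way. For ligation-PCR amplicons, the matches are these:

- **The repeats** are reads, corresponding to bootstrap trees or trials.
- **The shared influence** is library preparation, corresponding to the alignment or the visit.
- **The overconfident result** is tail composition, corresponding to the age or the score.

Amplicons can report nearly equal U and A at the first tail position where other approaches find little enrichment. Why is unknown, but copying that profile could give reporters unlike the natural messages.

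Neither realigning the reads nor repeating the protocol next week removes the shared influence here. Divide the RNA between amplicons and ribodepleted RNA-seq, and obtain a few dozen junction reads per transcript from the latter. For positions deeper in the tail, add direct RNA sequencing, remembering that its scattered uridines may be miscalls. Tabulate frequency and position by method, and treat as natural only those features that independent preparations support.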